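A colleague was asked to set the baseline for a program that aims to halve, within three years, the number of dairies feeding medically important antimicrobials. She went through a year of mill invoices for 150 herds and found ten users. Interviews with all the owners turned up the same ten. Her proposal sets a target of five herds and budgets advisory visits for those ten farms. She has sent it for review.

Verifying invoices by interview is customary, but both can overlook premixes bought straight from veterinarians, which mills never bill and owners may forget. The program could meet its target while other users go unvisited.

Before fixing the budget, she should gather every attending practice's prescriptions and sales, establish which prescriptions were filled at either mill or clinic, and recount herds with any purchase or reported use. The baseline might roughly double, although the evidence is too thin to justify simply multiplying. Meanwhile, ten is a lower bound and the target is provisional.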